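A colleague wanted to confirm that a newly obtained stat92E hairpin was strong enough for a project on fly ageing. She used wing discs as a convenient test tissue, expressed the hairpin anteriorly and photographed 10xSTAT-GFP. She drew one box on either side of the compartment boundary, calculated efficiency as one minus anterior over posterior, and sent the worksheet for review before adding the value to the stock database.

The worksheet is likely to flatter the hairpin, because the treatment changes the denominator. Stat92E activity normally keeps down expression of the secreted ligand Unpaired. Anterior cells that lose Stat92E make more of it and cannot respond, while posterior cells receive it and become brighter than normal.

The essential repair is to image separate, age-matched discs without the hairpin at identical settings. After subtracting background, calculate efficiency as 1 − (knockdown anterior / control anterior). Report knockdown posterior / control posterior separately, expecting a value above one. There is no established fold increase or distance of spread, so neither a correction factor nor moving the box will reliably save the original calculation.

Before the stock is recommended for regional experiments, it needs three further checks. Hybridize for upd in early through late third instar discs, looking for heavy anterior expression that fails to settle into the usual five hinge spots, and see whether stat92E mutant clones also keep upd on in the pouch. Next, stain the untargeted side for loss of mirror and gain of Nubbin, since the added signalling can induce wing tissue. Finally, test the ligand explanation using dome RNAi with and without dominant-negative Dome. The hairpin must recognize the intracellular region missing from that construct. The truncated receptor captures Unpaired and should abolish any ectopic wings caused by its escape.

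The database should direct anyone wanting a local block to that truncated receptor, with a warning that it may be milder than RNAi. Repeating the assay with a posterior driver would not provide an equivalent test, because inhibition there compromises survival and division and shrinks the compartment.

For the ageing work, she should measure ligand expression after knockdown in the adult tissue concerned. The wing disc alone cannot tell her whether neighbouring cells will be overstimulated there.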